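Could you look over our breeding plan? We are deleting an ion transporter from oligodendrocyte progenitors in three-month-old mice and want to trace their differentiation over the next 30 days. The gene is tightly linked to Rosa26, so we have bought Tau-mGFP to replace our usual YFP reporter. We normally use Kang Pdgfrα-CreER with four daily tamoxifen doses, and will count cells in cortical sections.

Most people would keep Kang, swap reporters, and reduce tamoxifen if things looked crowded. However, this pairing can produce widespread, apparently nonspecific GFP that hides individual cells, even with one dose.

Trace with the weaker Rivers Pdgfrα-CreERT2 line instead. It labels a subset of progenitors plus their descendants, so distinguish them by PDGFRα staining and internodes. Experience with these pairings is limited, so check for resolvable cells at days 7 and 30.

Because deletion in roughly half the progenitors can dilute your phenotype, confirm it in Kang mice without Tau-mGFP, using EdU and CC1 to count new oligodendrocytes.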